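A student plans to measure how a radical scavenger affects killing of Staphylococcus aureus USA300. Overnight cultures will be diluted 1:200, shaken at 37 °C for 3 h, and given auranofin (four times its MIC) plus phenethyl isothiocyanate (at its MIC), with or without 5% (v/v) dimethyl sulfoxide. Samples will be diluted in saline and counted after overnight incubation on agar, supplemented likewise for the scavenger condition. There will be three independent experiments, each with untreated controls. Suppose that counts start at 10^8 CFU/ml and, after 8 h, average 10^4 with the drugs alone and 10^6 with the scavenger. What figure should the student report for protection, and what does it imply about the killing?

Survival is 0.01% with the drugs alone and 1% with dimethyl sulfoxide, so killing falls from four logs to two. Could the solvent's own effect on growth explain this? S. aureus generally grows in 5% dimethyl sulfoxide with only modest slowing, whereas halving a growth-dependent kill rate would take roughly a halving of growth rate. Any inhibition on the supplemented agar would lower counts and understate protection. Growth effects are therefore unlikely to account for most of the gap.

The student should report about 100-fold (2 log10) greater survival at 8 h. This supports, without proving, a substantial contribution from radicals, although 99% of the cells still die with the scavenger present.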